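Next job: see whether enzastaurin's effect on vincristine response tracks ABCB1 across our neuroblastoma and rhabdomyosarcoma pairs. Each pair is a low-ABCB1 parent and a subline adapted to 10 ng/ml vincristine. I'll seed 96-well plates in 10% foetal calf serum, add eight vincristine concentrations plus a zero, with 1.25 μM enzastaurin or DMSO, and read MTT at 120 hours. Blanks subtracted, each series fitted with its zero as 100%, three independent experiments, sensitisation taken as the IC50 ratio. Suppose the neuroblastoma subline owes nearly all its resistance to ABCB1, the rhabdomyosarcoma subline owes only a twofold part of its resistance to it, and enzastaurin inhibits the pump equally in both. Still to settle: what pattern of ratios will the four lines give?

ABCB1 lowers intracellular vincristine, so inhibiting it moves the IC50 down only as far as the pump had moved it up. The ratio, taken as IC50 with DMSO divided by IC50 with enzastaurin, therefore reflects how much resistance each line owes to efflux and how completely that efflux is blocked.

Could five days of 1.25 μM enzastaurin reduce viability enough to pass for sensitisation? Each series is scaled to its own zero, and the zero for the enzastaurin series contains enzastaurin. If it alone cut the signal by, say, 20%, and acted independently of vincristine, every well in that series would be multiplied by 0.8 and the factor would cancel. The IC50 would stay put. It would take toxicity severe enough to leave little signal above blank to spoil the fit, and nothing here suggests that. The ratios can be read as changes in vincristine response.

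The parents have little pump to inhibit, so their curves should barely move. In the rhabdomyosarcoma subline, even complete inhibition can remove only the twofold contribution from ABCB1, leaving the rest of its resistance intact. In the neuroblastoma subline, nearly all the resistance is open to reversal, so the IC50 can fall much of the way towards the parental value if inhibition is strong. Equal inhibition of the pump will thus produce unequal shifts, and a shift below twofold may be hard to resolve in three experiments.

I expect ratios near 1 in both parents, between 1 and about 2 in the rhabdomyosarcoma subline, and by far the largest in the neuroblastoma subline, with its fold resistance over the parent as the approximate ceiling. Sensitisation will track the ABCB1-dependent part of each line's resistance.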